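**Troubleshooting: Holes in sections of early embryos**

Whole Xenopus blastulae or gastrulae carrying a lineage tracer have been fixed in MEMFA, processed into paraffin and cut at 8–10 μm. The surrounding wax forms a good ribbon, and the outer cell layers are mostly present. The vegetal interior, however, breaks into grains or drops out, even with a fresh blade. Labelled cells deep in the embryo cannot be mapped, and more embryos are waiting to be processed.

The usual response is to blame xylene for brittleness and trim clearing to 30 minutes or less. This may make matters worse, because crumbling can also mean that wax never filled the yolk. Dense yolk may exchange solvents slowly, leaving alcohol behind despite the embryo's small diameter.

**Remedy:** Lengthen clearing to **12–16 hours in pure xylene** at room temperature. Before that step, give the fixed embryos 24 hours in 70% ethanol, followed by absolute ethanol and absolute isopropanol for one hour each. After it, infiltrate in paraffin for one hour at 65°C and embed. If the interior remains soft, examine dehydration and infiltration as well.

**Verification:** Divide spare siblings between your old clearing time and the overnight one, keeping all other steps identical. Score the fraction of sections per embryo with the yolk in place and the blastocoel roof whole.

**Limits:** The reported improvement is qualitative and its mechanism is unconfirmed. It has not been established for yolk-poor tissue, different fixatives or extended hot wax. Biotin-dextran stays detectable, but other tracers need testing.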